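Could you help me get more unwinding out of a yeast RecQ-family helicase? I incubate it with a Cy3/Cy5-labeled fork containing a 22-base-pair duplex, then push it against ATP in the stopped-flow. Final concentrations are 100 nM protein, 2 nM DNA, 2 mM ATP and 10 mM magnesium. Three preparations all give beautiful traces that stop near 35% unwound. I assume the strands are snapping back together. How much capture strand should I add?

Before adding any, change which reagent the helicase meets first. Incubating with DNA and starting with ATP can reproducibly understate unwinding about twofold. Capture strand could also confuse matters by trapping enzyme.

1. Hold 200 nM helicase with 4 mM ATP for five minutes at 37 °C, then mix it 1:1 with 4 nM fork. Keep 10 mM magnesium in both syringes. Check that little ATP is spent while waiting by multiplying basal kcat by syringe enzyme concentration and time.
2. Run your present arrangement alongside it, matching the incubation and final concentrations.
3. Fit both to F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], using one term if that suffices. Compare A1 + A2 and the rates.
4. Confirm that any gain vanishes with an ATPase-dead mutant.

If the plateau rises, your 35% was a yield specific to that protocol, so report both values with their mixing orders. The effect is documented for only one enzyme, and yours may be indifferent. If the orders agree, move on to reannealing, inactivation and ATP depletion.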